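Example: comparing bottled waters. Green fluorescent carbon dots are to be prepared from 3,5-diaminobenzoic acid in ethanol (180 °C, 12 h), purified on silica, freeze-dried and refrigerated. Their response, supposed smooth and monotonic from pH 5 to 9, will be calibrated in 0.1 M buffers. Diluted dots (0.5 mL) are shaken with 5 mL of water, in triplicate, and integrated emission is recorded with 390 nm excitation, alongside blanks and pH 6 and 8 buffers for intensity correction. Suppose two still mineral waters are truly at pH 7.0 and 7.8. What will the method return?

What am I actually measuring? Emission from these dots should follow the protonation of groups on or near the emitter, scaled by how much probe is present. Each tube gets the same dose, the blanks remove background, and the two buffers correct for instrument drift. If the waters had identical pH, I would expect nearly identical signals unless something else in them acted on the dots.

Dissolved metals are the first candidate. Copper and iron can quench such probes, but still bottled waters normally contain only traces. Calcium and magnesium reach millimolar levels, yet they are poor quenchers and bind simple carboxylates weakly. To erase a gap of 0.8 units, they would have to change emission by an appreciable part of the calibrated range, and do so in one water much more than the other. That seems unlikely in ordinary mineral waters.

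Next I wonder about calibrating in 0.1 M buffers when the samples usually have ionic strengths of a few to roughly ten millimolar. Salt shifts the apparent pKa of charged groups, and my correction buffers cannot see that. My rough estimate is an offset of one to a few tenths of a unit. Both waters lie on the same side of the calibrants, though, so most of it should cancel in the comparison.

Could the measurement change the pH itself? The bicarbonate in mineral water should outweigh a small dose of purified dots in unbuffered diluent. Shaking can release carbon dioxide and raise the pH, but brief mixing of still water in a capped tube should have little effect.

I expect the method to return values near 7.0 and 7.8, in the right order and about 0.8 units apart, possibly with a modest shared offset. I would use freshly opened bottles and read the capped samples promptly.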